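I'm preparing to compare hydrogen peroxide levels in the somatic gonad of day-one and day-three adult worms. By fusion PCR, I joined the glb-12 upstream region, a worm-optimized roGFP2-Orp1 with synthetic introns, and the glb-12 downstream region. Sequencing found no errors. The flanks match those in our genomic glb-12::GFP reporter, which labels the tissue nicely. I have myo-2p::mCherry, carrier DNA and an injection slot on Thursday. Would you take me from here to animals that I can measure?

A quick injection of that cassette would probably give you worms with red pharynxes and no usable sensor in the somatic gonad. Any ratios taken there would mostly reflect background. The glb-12 flanks need the gene's own introns to drive expression in this tissue, and your synthetic introns do not replace them. You can supply them separately without changing the cassette.

1. Confirm from its map that your reporter contains the whole genomic gene. If so, its pattern is no evidence that the flanks work alone.

2. Using wild-type genomic DNA, run three short PCRs, one across intron 1, one across introns 2 and 3, and one across intron 4. Check the sizes and purify the products.

3. Make a mix with final concentrations of 50 ng/µL sensor cassette, 2–6 ng/µL of each intron product, and 2.5 ng/µL myo-2p::mCherry. Include the fragments when calculating carrier. With each at 4 ng/µL, you have 64.5 ng/µL of DNA before topping up.

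4. Inject and establish several independent lines. Make comparison lines from a mix without fragments. Any control sensor or later rescue construct that has these flanks and lacks the native introns needs the fragments too.

5. Image at least ten animals from several lines, alongside the comparison lines and the genomic reporter. Look specifically at the somatic gonad, since fluorescence in other tissues does not show success.

6. At both ages, take ratios only from animals with clear sensor signal in that tissue. Arrays are mosaic, so some marker-positive animals will not qualify.

The fragments are thought to join the cassette in one array, placing enhancers near the promoter. Neither that explanation nor the responsible intron is established, so use all three products. The size of the improvement has not been measured either, and your comparison lines will show whether it is enough.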